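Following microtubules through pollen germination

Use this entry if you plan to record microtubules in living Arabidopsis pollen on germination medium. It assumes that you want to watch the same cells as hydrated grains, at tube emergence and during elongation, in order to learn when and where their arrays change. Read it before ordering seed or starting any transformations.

The standard reporter is fluorescent tubulin, but in these grains it gives largely dim or featureless signal even though immunostaining reveals filaments. That includes TUA1, TUB1, TUB4 and TUB9 expressed from their own promoters in the matching mutants. LAT52-driven mCherry-EB1 fusions label microtubules in neither grains nor tubes. The reasons remain unsettled.

1. **Obtain LAT52::mCherry-MBD.** This N-terminally tagged MAP4 microtubule-binding domain labels both stages in Col-0, roughly as antibodies do. This choice matters more than any later step. For green imaging of hydrating grains, mEGFP-MBD also works.
2. **Examine two or three lines, along with any markers already in stock.** Results are not uniform across labs, so your own pollen is the test. Use grains after 10 to 30 minutes of hydration and tubes after 2 hours, since success in tubes does not guarantee success in grains.
3. **Treat with 1.5 μM oryzalin for 15 minutes, beside a DMSO control.** Filaments or comets count as microtubule signal only if the drug removes them and the solvent leaves them.
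4. **Compare your chosen line with wild type.** Include immunostaining, germination, tube growth rate and fertility, to catch any disturbance from the reporter. A moderately fluorescent homozygote can give clear labelling with normal pollen performance.
5. **Allow the pattern to develop.** MBD is diffuse in dry grains and initially very faint around the vegetative nucleus and sperm cells, so judging early wastes good lines. Expect a central cage before germination, followed by long bundles in the shank and short microtubules behind the apex.
6. **Commit to a marker.** For tube-only work, native-promoter mScarlet-TUB4 or mScarlet-TUB9 in its mutant is sound. For the whole sequence, keep a stock marker if it passed at every stage, and otherwise use mCherry-MBD.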